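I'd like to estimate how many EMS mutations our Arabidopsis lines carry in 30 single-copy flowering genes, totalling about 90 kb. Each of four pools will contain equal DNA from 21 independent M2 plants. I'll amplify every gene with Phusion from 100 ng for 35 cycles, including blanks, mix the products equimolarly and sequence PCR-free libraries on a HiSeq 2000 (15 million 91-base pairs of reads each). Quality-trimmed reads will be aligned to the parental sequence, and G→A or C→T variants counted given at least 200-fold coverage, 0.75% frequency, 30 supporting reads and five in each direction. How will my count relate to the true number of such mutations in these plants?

Let's follow one mutant DNA molecule from plant to read. A heterozygous mutation enters the pool as one allele in 42, or 2.4%, and a homozygous one as 4.8%. Our 100 ng holds roughly 700,000 haploid genomes, so even the heterozygote starts with about 16,000 copies. Waiting in buffer and being pipetted leave its sequence alone, and in PCR it copies essentially like its wild-type neighbours.

Could a wild-type molecule become a convincing impostor along the way? Every minute or so we melt it, occasionally deaminating a cytosine, and then Phusion may miscopy it. But Phusion tends to stall at uracil, and roughly one error per million bases per doubling accumulates to only a few per 100,000 at a typical site. Even a first-cycle mistake is one molecule among hundreds of thousands. We need 0.75%, over a hundred times the expected PCR background.

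Next our molecule is sheared, ligated without further PCR, and read. About 2.7 Gb over 90 kb gives roughly 30,000-fold raw coverage, so a heterozygote supplies around 700 reads against a threshold of 225. A particular miscall after trimming should run at roughly 0.1% or less, or 30 reads. At this depth the frequency cutoff does the work, since the read-count filters are easily met. An awkward sequence context could exceed it, but would tend to show strong strand bias and recur across pools, unlike an independent EMS mutation.

Could our real molecule go missing? Its plant would have to be underrepresented about threefold, which is unlikely with equal DNA inputs. We would also miss it under a primer or in a coverage gap, but those should be a small share of the target.

So we should expect the count to closely match the true number of G→A and C→T mutations in these 84 plants, heterozygous and homozygous alike, with few false calls and perhaps a slight shortfall from uncovered bases.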